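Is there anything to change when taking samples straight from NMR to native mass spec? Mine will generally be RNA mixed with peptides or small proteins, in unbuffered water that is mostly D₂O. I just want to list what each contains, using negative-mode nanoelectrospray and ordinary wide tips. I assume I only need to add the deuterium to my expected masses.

You also need to change the solvent or the polarity. With that setup, D₂O makes many peptides and proteins fade or vanish while RNA still shows clearly, so your list could omit a major ingredient.

Where negative mode in D₂O is unavoidable, run an otherwise identical H₂O aliquot and watch for losses well past those from isotope broadening. Use roughly 1 µm tips to improve an isolated protein's signal, although the gain is unproven for peptides and mixtures. For your inventory, identify the peptides and proteins in H₂O or in positive mode.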